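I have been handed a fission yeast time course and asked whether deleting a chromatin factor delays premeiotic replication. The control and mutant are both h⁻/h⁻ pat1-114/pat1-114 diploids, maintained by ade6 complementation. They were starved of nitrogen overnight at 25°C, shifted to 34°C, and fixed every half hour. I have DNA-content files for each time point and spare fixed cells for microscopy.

Before reading a lingering 2C peak as delayed replication, I should ask whether all these cells could have started meiosis. That is doubtful when ordinary h⁺ and h⁻ strains are crossed, selected by ade6 complementation, and simply starved. Some cells then express only one mating type and should stay at 2C, while others mate and inflate the higher peaks. For that experiment I would want nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with a different antibiotic marker linked to each allele and selection for both.

These strains, however, are h⁻/h⁻ and carry pat1-114. The temperature shift inactivates Pat1 and drives meiosis without needing both mating types, and the cells have no partners to mate with. Rebuilding them would gain me nothing.

I will gate out clumps, confirm that both strains started mostly at 2C, and compare when half of each population reaches 4C. The spare cells will let me check nuclear divisions. I will report the result as replication timing in Pat1-induced meiosis, since the normal entry controls were bypassed.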